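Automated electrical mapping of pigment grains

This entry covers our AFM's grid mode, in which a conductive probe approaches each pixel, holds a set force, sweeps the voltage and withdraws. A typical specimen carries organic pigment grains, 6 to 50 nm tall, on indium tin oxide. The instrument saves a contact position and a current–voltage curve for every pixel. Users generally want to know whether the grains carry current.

1. Map insulating and conducting references, such as vaterite and gold, across your grains' height range. Leakage to the substrate can light up insulators as tall as about 20 nm, far beyond tunnelling range. Laboratories disagree, and some find much lower limits, so measure yours.
2. Match the substrate, probe type and settings, vacuum-dry overnight and measure dry, so that the maps are comparable. Drying alone does not exclude leakage.
3. Collect about 100 bare-substrate sweeps to establish the conductance ceiling.
4. Calculate h = z(contact) − z(substrate) for each pixel, because grain diameter can overstate the gap.
5. Plot the zero-bias slope dI/dV against h. Interpret pigment pixels only above the height where vaterite reaches the noise and gold stays high, because lower pixels are inconclusive. If tall vaterite conducts, suspect moisture or contamination.
6. If no grains qualify, map thicker, continuous pigment, avoiding loose heaps whose poor contacts suppress current. Conduction there is only supporting evidence for single grains.
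7. Report qualitatively, since the comparison yields neither conductivity nor carrier type.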